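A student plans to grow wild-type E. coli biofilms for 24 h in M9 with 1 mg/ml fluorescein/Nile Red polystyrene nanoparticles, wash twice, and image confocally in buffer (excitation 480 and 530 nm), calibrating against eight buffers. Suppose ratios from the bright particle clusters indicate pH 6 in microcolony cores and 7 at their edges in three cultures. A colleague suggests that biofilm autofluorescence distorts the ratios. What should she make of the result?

Let's start with what the detector sees: green light from fluorescein, which dims in acid, divided by red light from Nile Red. Cells add some light of their own, mostly weak green flavin fluorescence under 480 nm excitation. If pH were really uniform, that extra green in the crowded cores would make them look more alkaline, which is the opposite of what we see.

How much background would we need? Going from pH 7 to 6 cuts fluorescein's signal by roughly half or more, so red autofluorescence would have to rival the Nile Red in a bright particle cluster. That is implausible for wild-type E. coli grown in M9 and imaged in buffer. A particle-free biofilm at the same settings should look nearly black.

We might also wonder whether green light is lost faster than red inside a colony. Across a thin, day-old biofilm, though, both are attenuated similarly, and a twofold difference is unlikely. Comparing cores and edges in the same optical plane limits this further.

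She should take the gradient as real: the particles' surroundings are about pH 6 in the cores and 7 at the edges, consistent with metabolic acid accumulating where it escapes slowly.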